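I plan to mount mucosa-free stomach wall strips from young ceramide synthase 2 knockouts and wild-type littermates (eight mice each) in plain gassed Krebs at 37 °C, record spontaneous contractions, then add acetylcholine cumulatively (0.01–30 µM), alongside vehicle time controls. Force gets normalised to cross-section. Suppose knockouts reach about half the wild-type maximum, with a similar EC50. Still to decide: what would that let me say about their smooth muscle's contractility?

I could say that knockout stomach smooth muscle has impaired cholinergic contractility, producing about half the normal maximal force per cross-section with no evident change in sensitivity to acetylcholine.

Normalising to cross-section means that smaller strips are not the explanation, and the vehicle controls account for drift or rundown during the cumulative additions. Littermates keep age and background comparable. The similar EC50 argues against a simple loss of potency, which would shift the curve rightwards and could be overcome with more agonist.

The strips still contain myenteric nerves, so could acetylcholine be releasing transmitters differently in the two genotypes? Some nicotinic stimulation is possible at the top concentrations. However, bath-applied acetylcholine contracts stomach muscle mainly through muscarinic receptors on the muscle itself, and blocking nerve conduction ordinarily changes that response little. To explain this result, nerves would have to supply half the wild-type maximum, or cancel half of it in knockouts, while leaving the EC50 unchanged. That is unlikely when the muscle is already being driven directly to near its plateau, so the interpretation stands.

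I'll report maximum stress and log EC50 with confidence intervals, averaging strips within each mouse to give eight values per genotype, and describe spontaneous amplitude and frequency separately. The result would establish weaker contraction, while leaving open whether the fault lies in receptor coupling, calcium handling or the contractile machinery.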